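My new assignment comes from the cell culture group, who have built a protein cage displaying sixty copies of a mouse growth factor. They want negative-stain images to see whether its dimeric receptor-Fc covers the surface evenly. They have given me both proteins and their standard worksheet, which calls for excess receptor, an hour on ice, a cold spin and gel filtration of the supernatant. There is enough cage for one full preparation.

That spin could cost me everything. BAFF 60-mer with atacicept, a similarly multivalent pairing, drops out almost entirely on ice yet returns as intact, coated particles at room temperature. Whether this cage does so is unknown, so I will cool and rewarm a tiny test mixture.

If it clouds and then clears, I will harvest the cold pellet, dissolve it in room-temperature buffer and keep the chromatography and fractions at room temperature. Only if warming fails will I suspect lasting crosslinks and turn to dilution, extra receptor or a monovalent binder.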